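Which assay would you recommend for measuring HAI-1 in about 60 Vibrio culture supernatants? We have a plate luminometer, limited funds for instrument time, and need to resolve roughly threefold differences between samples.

I'd use a V. harveyi bioassay with TL25, which responds to HAI-1 but makes none. BB886 also works, but its own signal narrows the reading window.

Dilute an overnight culture 1:1,000 in AB medium (1:5,000 for BB886) and add 90 µl to 10 µl of filtered supernatant, tested neat, 1:5 and 1:25 in duplicate. Shake at 30 °C and read hourly, choosing the time with the best separation from blanks.

Include medium blanks and a synthetic HAI-1 curve (about 1 nM to 10 µM) on each of roughly six plates. Interpolating within its steep region should resolve threefold differences. Freeze supernatants promptly, slightly acidified, because alkali inactivates HAI-1, and spike a few to check recovery.

Reserve LC-MS/MS for confirming identity or measuring samples that inhibit the reporter.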